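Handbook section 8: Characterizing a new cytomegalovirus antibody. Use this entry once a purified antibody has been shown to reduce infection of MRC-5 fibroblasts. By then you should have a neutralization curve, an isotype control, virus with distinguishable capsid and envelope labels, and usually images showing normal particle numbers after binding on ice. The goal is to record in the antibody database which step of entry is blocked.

1. Preincubate virus with antibody or isotype for two hours at 37°C, so the antibody can bind.
2. Infect directly at 37°C, because ice may reveal only tethering and hide a substantial attachment loss.
3. After 20 minutes, substitute medium with the same treatment to maintain inhibition. Fix 100 minutes later.
4. Count surface and internal particles together, since both attached. Fewer per cell suggests impaired stable attachment.
5. Score the fraction of envelope-free capsids separately, because penetration can fail too.
6. Record "post-attachment" only if both temperatures show normal binding. Evidence for discrepancies is limited, so check each antibody.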